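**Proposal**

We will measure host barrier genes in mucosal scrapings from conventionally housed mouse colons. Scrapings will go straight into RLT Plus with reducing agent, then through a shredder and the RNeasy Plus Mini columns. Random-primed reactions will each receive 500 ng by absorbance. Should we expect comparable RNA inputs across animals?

**Review**

Most readers will worry about gut RNases, but immediate immersion in denaturing buffer deals with those.

My concern is that one chemical treatment must open materials of very unequal toughness. The resistant fraction tends to escape whatever follows. Coarse cellulose, for example, partly survives an acid treatment that dissolves fine powders, probably because acid enters it slowly.

Your resistant fraction is the colonic bacteria. If they stay whole, their DNA could evade the eliminator column and count as RNA, leaving reactions unevenly underloaded. Sputum RNA retains bacterial DNA, probably for this reason, though for colon it remains a suspicion.

Please split some scrapings and try the sputum remedy, which avoids degrading RNA with repeated DNase. Vortex one portion in RLT Plus for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads, spin, and load the supernatant onto the eliminator. Compare portions by universal bacterial PCR without reverse transcription. Your bacterial load may be far higher, so require the band to disappear before adopting the method.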